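An endotoxin test is meant to warn of bacterial material in a preparation, such as vesicles collected from cultured worms. It responds to lipopolysaccharide, however, and mycoplasma have none. These bacteria can accompany the vesicles into an immune assay without adding anything to the reading.

Photoelectron spectroscopy tracks excited molecules by ejecting their electrons with a flash of light. An intermediate state can go unrecorded, possibly because the flash cannot ionise it, making relaxation look too quick. In both methods, silence is easily mistaken for absence when something fails to meet the detector's requirement.

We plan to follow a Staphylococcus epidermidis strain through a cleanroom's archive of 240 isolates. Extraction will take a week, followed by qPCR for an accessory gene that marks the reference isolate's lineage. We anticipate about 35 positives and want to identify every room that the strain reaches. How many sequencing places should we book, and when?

Booking 35 would assume that every member of the strain meets one narrow requirement. Here that is possession of the accessory gene, and an isolate without it would be as silent as the mycoplasma or the intermediate. Both the booking and the list of affected rooms would be too small.

This is unproven for our marker, but established in Listeria monocytogenes, where the clonal complex 9 marker lmo1118 can be missing from near-identical relatives of a positive reference. Mycoplasma have their own dedicated test, whereas we have none for a variant that we have never seen. We must reach it by elimination, so book after the following work.

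1. Calibrate cycle threshold cutoffs on local positives and negatives at comparable DNA input.
2. Schedule assays for other resident lineages on all target negatives, removing only clear positives.
3. Book a place for each unassigned isolate of confirmed species, plus the target positives and a few excluded isolates as checks.
4. Identify matches across the whole genome, and inspect their reads to learn whether the marker is ever lost.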